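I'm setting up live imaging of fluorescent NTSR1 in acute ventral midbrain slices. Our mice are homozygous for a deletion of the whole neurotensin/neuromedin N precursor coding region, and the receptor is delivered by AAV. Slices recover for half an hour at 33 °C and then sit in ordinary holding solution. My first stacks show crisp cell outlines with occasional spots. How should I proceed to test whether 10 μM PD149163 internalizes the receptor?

Keep your current recovery. Holding slices in the antagonist SR48692 is useful when neurotensin, probably released by cutting, can internalize receptors ahead of the first image. Your mice lack the precursor for both neurotensin and neuromedin N, so neither is there to be released. Pretreatment would only give you a drug to wash out.

Record a baseline in carbogenated ACSF at 31–34 °C, add your agonist, and take stacks at 15-minute intervals for an hour. Compare each slice's change in puncta with the change in vehicle-treated slices.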